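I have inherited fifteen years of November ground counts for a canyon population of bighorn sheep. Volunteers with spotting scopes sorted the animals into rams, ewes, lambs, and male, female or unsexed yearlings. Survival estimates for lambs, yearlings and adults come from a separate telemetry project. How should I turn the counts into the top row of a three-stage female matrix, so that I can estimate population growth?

A quick lambs-per-ewe estimate, applied only to breeders, could make a stable herd appear to decline. Observers often call yearlings of either sex ewes, in proportions that shift between surveys, even when the form lists yearlings separately. Losing a fifth of recruitment this way can cost roughly three percentage points of annual growth.

First, compare yearling females with half the previous year's lambs times their survival. Given similar coverage, repeated shortfalls suggest misclassification, although the evidence is indirect.

Next, compute annual R = lambs / (ewes + male, female and unsexed yearlings).

Then rebuild that denominator in the matrix. With lamb, yearling and adult survivals SL, SY and SA, and next November's R, use [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA].

Keep the doubled first entry. Those lambs will be nonbreeding yearlings, but R's denominator includes them and their male counterparts. If independent data show that surveys meet the sexes unequally, replace 2 with one plus yearling males per yearling female.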